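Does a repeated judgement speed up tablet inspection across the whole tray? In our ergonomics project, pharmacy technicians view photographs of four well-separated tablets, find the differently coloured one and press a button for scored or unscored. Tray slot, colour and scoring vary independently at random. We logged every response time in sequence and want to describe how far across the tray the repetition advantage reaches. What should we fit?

Fit a distance-graded model over roughly eight previous photographs, and compare it with both a whole-tray model and a same-slot model. Using just the last photograph can understate the reach, because older judgements may speed responses in other slots when the newest one does not.

From the unfiltered sequence, calculate H = Σ R_k × λ^(k−1) × g(d_k). Here R_k is +0.5 if the judgement k photographs ago matches and −0.5 if it differs, λ lies between zero and one, and d_k separates the two odd tablets. The graded weight is exp(−d/σ), the whole-tray weight is 1, and the same-slot weight is 1 at d = 0 and otherwise 0. Regress time on H plus colour and slot history, maximise each technician's likelihood, and compare AIC and held-out predictions.

Also estimate other-slot benefits with separate terms for every lag, since rankings can hide misfit. Report confinement to one slot only if you can exclude worthwhile benefits at both lag one and a preselected older window. The evidence for late spread is sparse, and these estimates will show whether it applies to tablets.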